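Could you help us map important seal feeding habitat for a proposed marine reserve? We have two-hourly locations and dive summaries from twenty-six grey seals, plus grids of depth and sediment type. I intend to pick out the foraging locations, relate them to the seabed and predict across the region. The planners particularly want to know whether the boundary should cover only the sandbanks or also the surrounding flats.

Your boundary depends on which locations count as search. A pooled two-state hidden Markov model can label loose searching around patches as transit. That could make the flats look like a corridor and underrepresent the seals that search most broadly. Settle this before modelling habitat.

1. Assign known states to non-diving intervals, where diving occupies less than half the maximum possible time (about 44% of an interval), and separately to location gaps longer than six hours.
2. Pool the seals and fit both two and three movement states. Specify gamma step lengths and wrapped Cauchy angles with mean zero, trying about 25 plausible random starting sets.
3. Order the three states by step length and persistence, calling them focused search, broad search and transit.
4. Compare distributions and decoded maps, which is the decisive step. Heavily overlapping steps and winding transit suggest that two states are insufficient. Adopt three if transit narrows to fast, directed travel, but retain two if the addition has no coherent pattern. Treat BIC cautiously, since it leans towards more states.
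5. Examine transitions. If search is nested, seals will mostly reach and leave focused search by way of broad search.
6. Calculate focused, broad and total search for every seal, and check whether individual differences hold under both models. No blanket adjustment can replace this.
7. If three states stand, fit two logistic mixed models on depth and sediment, each with a random intercept for seal. Contrast all search with transit, then focused with broad search. Map P(search) and P(focused) = P(search) × P(focused | search). With two states, only the first regression is needed.

Show the planners whether the flats change status between models. Label the maps as putative foraging habitat unless video or accelerometers confirm feeding, since broad search may contain slow travel and rest near haulouts can look like search.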